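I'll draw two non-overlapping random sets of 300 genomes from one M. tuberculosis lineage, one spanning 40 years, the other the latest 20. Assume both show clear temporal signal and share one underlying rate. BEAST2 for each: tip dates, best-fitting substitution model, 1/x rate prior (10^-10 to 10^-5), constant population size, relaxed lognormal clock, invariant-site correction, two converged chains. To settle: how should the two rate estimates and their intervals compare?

If I picture myself as one of these genomes, almost nothing happens from minute to minute. I replicate slowly in a host and gain a substitution roughly every two to five years. Then I am sampled, cultured for weeks and perhaps frozen for decades. Could that wait make my date misleading? In the freezer I stop replicating, and brief culture usually adds no fixed changes. I would need years of passaging to distort a comparison spanning decades, so I should reach the sequencer essentially as I was collected.

Back at the analysis, I wonder whether the priors could dictate the answer. The 1/x prior weights each order of magnitude equally, and its bounds lie far from a plausible rate of around 10^-7 per site per year. Across a twofold range its density changes only twofold, which is little against an informative likelihood. Constant population size is probably inaccurate and could shift the rates somewhat. But to drive them apart, it would have to overpower the dates differently in two equally sized random samples of one lineage. That is a real danger with weak temporal signal, whereas both sets here have clear signal. Any remaining bias should be largely shared, so agreement would not itself prove accuracy.

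What does differ is the time available to accumulate changes. I expect roughly 8 to 20 substitutions along a line of descent over 40 years, and 4 to 10 over 20, so the longer window gives more leverage.

I therefore expect similar rate estimates with substantially overlapping 95% highest posterior density intervals, and no large systematic shift. The 20-year interval should be wider, roughly one and a half to two times if dates are evenly spread, and less so if most genomes in both sets are recent.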